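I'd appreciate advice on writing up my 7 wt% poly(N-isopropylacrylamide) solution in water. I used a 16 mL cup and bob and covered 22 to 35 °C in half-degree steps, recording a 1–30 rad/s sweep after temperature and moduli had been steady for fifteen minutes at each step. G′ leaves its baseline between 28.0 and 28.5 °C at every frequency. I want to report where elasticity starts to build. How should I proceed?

Report the onset as lying between 28.0 and 28.5 °C, just as you measured it. You need no heating-rate correction or additional ramps.

Temperatures from a large cup become doubtful when data are collected during fast, continuous heating. The liquid and sensor can then trail the heater by different amounts, producing an error of roughly the heating rate times the difference in their lag times. A slow sensor could even make a transition appear too cold. Findings on that vary among laboratories, so check it on your instrument if you ever switch to ramps. Your sweeps, however, began after everything had been steady for fifteen minutes. The heating rate was zero, and both liquid and sensor had caught up.

Plot G′ against hold temperature, draw the low-temperature baseline, and bracket the departure between the last point on it and the first point clearly above it. State the step size, settling criterion and usual calibration uncertainty, along with the agreement across frequencies. Describe the result as the onset of association. Should you also want a gel point, look in your existing sweeps for the temperature at which tan δ is constant with frequency.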